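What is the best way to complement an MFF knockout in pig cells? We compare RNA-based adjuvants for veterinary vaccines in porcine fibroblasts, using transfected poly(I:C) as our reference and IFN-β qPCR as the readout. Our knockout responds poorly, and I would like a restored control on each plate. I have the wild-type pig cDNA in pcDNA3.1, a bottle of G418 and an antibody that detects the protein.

The natural first attempt is to select with G418 and keep whichever line gives a good band. That can leave you with a control that responds like the knockout. Under stable expression, Mff can become excessively phosphorylated at an AMPK site, and it is unphosphorylated Mff that helps MAVS cluster and signal. The phosphorylated protein still drives fission, so mitochondrial shape will not warn you either.

Start with transient expression, and judge it by phosphorylation.

1. Give your full-length cDNA an N-terminal FLAG tag. Align your isoform with mouse Mff to identify the AMPK site known as serine 146.
2. Lipofect about 1.25 µg into each well of knockout cells in a six-well plate, leaving out G418. Match that DNA with empty vector in parental and knockout controls. Reserve unstimulated wells to reveal interferon induced by the plasmid.
3. Wait roughly 24 hours, refining the timing with a pilot blot for total and phosphorylated Mff. Confirm that the phospho-specific antibody recognizes pig protein.
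4. Deliver low-molecular-weight poly(I:C) by transfection at 1 µg/mL, and harvest RNA around eight hours later. Late harvests can mask the defect as the parental response declines. Avoid spent medium, which can activate AMPK.
5. Check that the ratio of phosphorylated to total Mff is close to the parental ratio, and watch for a slower-migrating band. Treat spare wells for two hours with 2 mM AICAR for a high reference or 20 µM compound C for a low one.
6. Require both more IFN-β than the vector-only knockout and a shift from diffuse to punctate mitochondrial MAVS.

If routine plates demand a stable control, make the S146A equivalent and compare it with wild-type, S146D and vector lines. It largely escapes AMPK, so it could miss adjuvant effects that act through metabolism.

This advice rests on limited work in plasmid-selected mouse fibroblasts, and low-copy viral, inducible and knock-in expression remain untested. Running step 5 on your stable wild-type line will show whether your pig cells share the excess phosphorylation.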